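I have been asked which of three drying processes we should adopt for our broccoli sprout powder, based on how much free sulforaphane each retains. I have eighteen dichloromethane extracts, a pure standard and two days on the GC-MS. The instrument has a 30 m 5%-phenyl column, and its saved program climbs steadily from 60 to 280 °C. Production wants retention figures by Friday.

My retention figures depend on sulforaphane surviving the column, and that climb could decompose it on the way. I'll hold the oven at 150 °C until it has fully elutedable to confirm this with the standard, and only then go hotter. I'll also trace its breakdown product, 3-butenyl isothiocyanate (m/z 113), across the standard's whole run. Column loss makes a broad hump just before sulforaphane, which I'd miss by checking only the product's early peak. Cooling elsewhere gains me little: a 225 °C inlet split 20:1 costs under 1%, and the transfer line can stay at 290 °C.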